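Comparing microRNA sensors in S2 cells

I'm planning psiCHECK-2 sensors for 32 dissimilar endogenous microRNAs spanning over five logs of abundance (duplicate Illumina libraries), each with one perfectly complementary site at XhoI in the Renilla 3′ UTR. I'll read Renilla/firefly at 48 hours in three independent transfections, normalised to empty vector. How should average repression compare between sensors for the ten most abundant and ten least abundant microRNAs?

Repression of a perfect-site sensor depends on how much matching, Argonaute-loaded microRNA is available to attack the Renilla transcript. Firefly on the same plasmid corrects for delivery, and the empty vector shares both promoters and the rest of the UTR, so those contributions should cancel.

The insert and its junctions do not cancel, and they could create a seed match for another microRNA. Each insert adds roughly 30 new seven-nucleotide windows. With 16,384 possible heptamers and perhaps 30 seed families abundant enough to matter, a rough estimate is that 5 to 10% of constructs, or two or three sensors, will acquire a relevant site. A lone seed match usually represses modestly, and to erase the group difference such sites would have to be strong and concentrated among the low-abundance sensors. Dissimilar inserts give no reason to expect that. A site in a junction sequence shared by all the sensors would shift both groups alike.

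Read counts also differ from active microRNA concentration. Ligation bias repeats in duplicate libraries, so it does not average away. In addition, most fly microRNAs load into Ago1, which slices less efficiently than Ago2, so equally abundant species can repress perfect sites unequally. These effects could shift effective abundance by roughly tenfold or sometimes more, reordering neighbours. They are unlikely to close the gap between the top and bottom ten of a panel spanning five logs.

The ten most abundant microRNAs should therefore give greater average repression, meaning lower normalised Renilla/firefly, while sensors for the ten least abundant should mostly sit near the empty-vector value of one. The difference will be far smaller than the difference in abundance, with considerable scatter and some abundant microRNAs repressing weakly. The comparison is sound as planned, and an accidental seed match is worth investigating only if an individual sensor is unexpectedly repressed.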